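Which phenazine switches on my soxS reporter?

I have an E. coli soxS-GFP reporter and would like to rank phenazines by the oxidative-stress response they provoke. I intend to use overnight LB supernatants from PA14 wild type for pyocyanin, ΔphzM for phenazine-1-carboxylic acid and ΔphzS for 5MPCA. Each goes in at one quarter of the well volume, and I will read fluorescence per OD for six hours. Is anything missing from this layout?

Your 5MPCA condition is defined only by a genotype. Knocking out phzS looks as though it should trap that intermediate, but in one P. aeruginosa strain, at least, neither the mutants nor their parent build up much in overnight LB supernatant. If yours behaves that way, you could rank 5MPCA last without having tested it.

Other labs' experience is mixed, so check your stock. Grow ΔphzS and its parent in your assay medium, filter early and overnight samples, and look for m/z 239.0815 by LC-MS.

My first choice of source would be E. coli constitutively expressing phzA-G, phzM and phzS with a late frameshift at T998, which does make 5MPCA. Grow it overnight in LB at 30 °C, filter it, and put it through the same LC-MS run. Keep plasmid selection only if your reporter resists the antibiotic. Include empty-vector filtrate, and remember that a crude mixture lets you rank preparations but not molar potencies.

Keep ΔphzS, paired with ΔphzM, if it shows substantial 5MPCA. If it doesn't, fill those wells with confirmed producer filtrate.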